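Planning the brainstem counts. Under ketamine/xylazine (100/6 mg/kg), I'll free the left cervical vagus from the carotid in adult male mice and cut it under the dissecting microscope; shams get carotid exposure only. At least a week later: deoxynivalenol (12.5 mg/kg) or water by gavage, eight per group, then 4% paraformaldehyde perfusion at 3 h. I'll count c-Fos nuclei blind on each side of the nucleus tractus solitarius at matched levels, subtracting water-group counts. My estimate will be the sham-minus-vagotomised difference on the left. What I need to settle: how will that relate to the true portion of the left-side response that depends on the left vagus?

The straightforward reading is that the difference estimates the vagus-dependent portion directly. Shams show the full left-side response to deoxynivalenol, and vagotomised mice show what remains without the left vagus. Subtracting each surgical group's own water counts removes c-Fos due to gavage, handling or lingering effects of the operation.

An incomplete cut would undo this. Surviving fibres would keep carrying gut signals, raise the vagotomised counts and make me underestimate the vagal share. For that to matter, I would have to miss the nerve or leave a substantial part intact in several mice. That is a real concern below the diaphragm, where the vagus divides into fine branches. In the neck it is a single distinct trunk, much thicker than the neighbouring sympathetic trunk, and I will have freed it from the carotid and be cutting it under magnification. The ends separate visibly, so a partial cut is unlikely to go unnoticed. Nor can regrowth restore the pathway in a week or two, since the axons would have to cross the gap and travel several centimetres to the gut.

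Some left-side c-Fos will probably persist, because circulating signals can act through the area postrema and some right vagal afferents cross the midline. Those routes are present in both groups and belong to the portion that doesn't require the left vagus, so residual staining would not imply failed surgery.

The straightforward reading holds. The sham-minus-vagotomised difference should approximate the true left-vagus-dependent response, within the animal-to-animal scatter of eight mice per group, with no appreciable shortfall from spared fibres. I'll report it in nuclei per section with a confidence interval, and divide by the water-subtracted sham count to express it as a proportion.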